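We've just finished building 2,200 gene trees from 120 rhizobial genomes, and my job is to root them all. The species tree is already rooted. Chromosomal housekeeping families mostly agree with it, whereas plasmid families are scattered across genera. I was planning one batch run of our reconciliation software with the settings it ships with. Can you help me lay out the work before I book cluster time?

Book three passes, because your housekeeping and plasmid families will probably need different treatment.

The first pass applies minimal ancestor deviation (MAD) rooting throughout. With d as path length and a as the implied ancestor of tips i and j, it selects the position minimizing the root mean square of 2d(a,i)/d(i,j) − 1 across all pairs.

The second reconciles those rooted trees and sorts them by transfers per tip. Draw the line near 0.05, stretching to 0.1 only for topologies you trust almost completely. The line is approximate because counts depend on costs and tree error.

The third reroots only the families below the line, using parsimony with loss 1, duplication 2 and transfer 5. The common transfer default of 3 roots less accurately, and lowering it makes matters worse.

Families above the line, probably including many plasmid genes, keep their MAD roots. Heavy transfer pulls parsimony roots toward terminal branches even at a cost of 5. MAD tolerates transfer and reconstruction error well, although it needs reasonably clocklike rates, so inspect trees with unusually long branches.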